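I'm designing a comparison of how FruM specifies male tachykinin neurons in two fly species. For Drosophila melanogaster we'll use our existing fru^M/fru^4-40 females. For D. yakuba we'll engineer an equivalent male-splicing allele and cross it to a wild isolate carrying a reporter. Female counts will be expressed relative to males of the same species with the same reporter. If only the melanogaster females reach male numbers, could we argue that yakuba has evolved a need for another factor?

Reviewers will ask whether the reporters label equally well in the two species, but comparing each with its own males largely answers that.

The harder problem is that your two groups match in the active allele and differ in the one beside it. It is natural to regard an allele that makes none of the relevant product as equivalent to a deletion. Yet genotypes that look equal by that arithmetic can develop differently, and the difference then gets assigned to whatever you meant to compare.

You mean to compare species, but your melanogaster females carry a deficiency where your yakuba females will carry intact fru. That contrast produces your predicted result within melanogaster alone: one copy of fru^M specifies the male Tk-GAL4 neurons completely over fru^4-40, and incompletely over wild type. We don't know the mechanism, or whether yakuba behaves likewise. If it does, you would announce an evolutionary change where there was none.

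Run both allele combinations in both species. Add fru^M/+ melanogaster females, and make a yakuba deletion comparable to fru^4-40 to place opposite your new allele. In each species, include ordinary females, wild-type males, and males with the deletion over each of the other two alleles. Keep the reporters and any recombinase out of the locus, since the melanogaster fru^FLP knock-in is itself hypomorphic. You will have grounds to pursue another factor, such as doublesex, if yakuba females still fall short over the deletion.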